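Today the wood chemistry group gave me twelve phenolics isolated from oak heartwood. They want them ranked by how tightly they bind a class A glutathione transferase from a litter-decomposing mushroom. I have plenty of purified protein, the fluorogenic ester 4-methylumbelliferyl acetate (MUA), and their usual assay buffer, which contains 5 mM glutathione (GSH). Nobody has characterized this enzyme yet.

Before ranking anything, I need a reporter reaction, and that buffer could conceal it. Enzymes of this class can turn over MUA slowly without GSH, whereas adding it stimulates some and makes others undetectable. Few fungi have been examined, so I must check mine.

I will try 2 µM protein and 200 µM MUA in 30 mM Tris-HCl, pH 8.0, both with and without GSH. Each hour-long trace gets judged against its own protein-free blank, and a mock purification will expose host esterase.

If the GSH-free reaction is real, I will use it for the ranking, even if GSH gives a brighter signal. Varying MUA (S) up to 500 µM and each phenolic (I) up to 10 mM, solubility permitting, I can obtain Ki by comparing competitive inhibition, v = Vmax·S/[Km(1 + I/Ki) + S], with noncompetitive inhibition, v = Vmax·S/[(1 + I/Ki)(Km + S)].

A lower Ki means tighter binding. Phenolics can also dim fluorescence directly, so I will add each to product standards before trusting the order.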